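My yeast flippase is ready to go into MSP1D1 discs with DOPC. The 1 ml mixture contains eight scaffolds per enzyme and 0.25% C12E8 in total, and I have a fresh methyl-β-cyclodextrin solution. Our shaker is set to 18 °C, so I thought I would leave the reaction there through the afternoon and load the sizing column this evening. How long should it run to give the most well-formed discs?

Give it 15 minutes at 30 °C instead. An afternoon at 18 °C is unlikely to match that, because cooler DOPC assembles less evenly with cyclodextrin even though it is fluid. Lipid exchange seems to need warmth to keep up with detergent capture. Warm the tube for 5 minutes first, add 4.65 µmol of cyclodextrin in one go to match your detergent, and mix immediately. Chill once the incubation ends. The gain is established only for empty discs, so inspect your peak and check that resolubilised flippase retains its original turnover.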